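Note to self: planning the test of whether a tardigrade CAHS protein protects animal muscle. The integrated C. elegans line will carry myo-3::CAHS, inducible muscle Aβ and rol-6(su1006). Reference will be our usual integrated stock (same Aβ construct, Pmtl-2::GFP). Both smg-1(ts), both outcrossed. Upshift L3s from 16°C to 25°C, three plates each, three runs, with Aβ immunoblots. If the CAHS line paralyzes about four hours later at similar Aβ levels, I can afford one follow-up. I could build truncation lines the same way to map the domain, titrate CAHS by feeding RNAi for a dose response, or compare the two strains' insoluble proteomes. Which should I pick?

Paralysis in this kind of inducible strain usually comes roughly a day or a little more after upshift, so four hours is about a 15% shift. Nine plates per strain can resolve that, and similar Aβ levels argue against simple underexpression. But the difference is small enough to come from something else that separates the strains. Every CAHS animal is a roller, and no reference animal is. The rol-6 allele twists the cuticle and the attached muscles, changing the very movement you score, and could plausibly move the endpoint by hours in either direction. The integration sites differ as well, and outcrossing removes neither difference.

That matters for how you spend the one follow-up. Truncation lines built the same way would all roll, and each would add its own insertion and copy number, with variation that could rival the entire four hours. You could spend months mapping an effect that CAHS never caused. Insoluble proteomes would compare thousands of proteins across the same mismatched pair, almost certainly finding differences without identifying their source.

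Feeding RNAi lowers CAHS while keeping the marker, insertion and background fixed. Body wall muscle responds to feeding, and a trigger confined to the tardigrade coding sequence should spare the Aβ transcript. The limiting factor is likely to be depletion, because myo-3 on a multicopy array makes abundant protein, and what is already present at L3 may outlast a one-day assay. The feeding bacteria can also shift paralysis timing, so your earlier curves cannot serve as the baseline.

Pick the RNAi titration, and treat it as the test of whether CAHS causes the delay. Start feeding in the parental generation, confirming depletion on the blots you already run for Aβ, and put both strains on empty vector and the same RNAi dilutions. If the delay shrinks as CAHS falls while the reference holds steady, you have good evidence of protection and a reason to map domains later. If the delay survives strong depletion, the marker or insertion is the likelier cause, and you should shelve the protection claim.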